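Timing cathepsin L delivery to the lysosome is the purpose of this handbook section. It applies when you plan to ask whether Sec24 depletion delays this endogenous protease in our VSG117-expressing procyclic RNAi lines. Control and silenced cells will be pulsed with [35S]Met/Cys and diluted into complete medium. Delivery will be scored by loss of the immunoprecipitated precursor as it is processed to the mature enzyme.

In these lines, dilution by itself leaves labeled VSG mounting for roughly 30 minutes, and endogenous secretory proteins can behave likewise. Such a gain offsets early precursor loss and makes delivery seem late. Cycloheximide clears this masking for VSG, so use it for cathepsin L too.

1. Incubate 10⁸ cells/mL without Met/Cys for 15 minutes at 27°C, then label for 15 minutes with 200 µCi/mL. Starvation improves labeling.
2. Dilute tenfold into complete medium containing cycloheximide, conventionally 10–100 µg/mL final. The drug must be present immediately, because the earliest points are the vulnerable ones.
3. Treat control and silenced cultures identically, so that drug exposure cannot be mistaken for a knockdown effect.
4. Sample every ten minutes for half an hour, then at wider intervals to four hours, to capture both the start and the decay.
5. Immunoprecipitate from cells and medium and total all cathepsin L forms, since a falling precursor band can conceal an overall gain.

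If the early total climbs, adjust the dose and repeat. Otherwise, fit precursor loss and compare the half-times.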